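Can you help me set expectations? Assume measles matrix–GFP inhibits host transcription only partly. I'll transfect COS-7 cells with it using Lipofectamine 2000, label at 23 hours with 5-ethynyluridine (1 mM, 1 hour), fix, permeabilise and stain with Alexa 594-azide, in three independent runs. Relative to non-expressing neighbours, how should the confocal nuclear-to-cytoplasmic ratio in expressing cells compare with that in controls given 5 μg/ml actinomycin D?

Expect the matrix–GFP cells to have an intermediate ratio, lower than their non-expressing neighbours but higher than the actinomycin D controls.

In a one-hour pulse, most incorporated ethynyluridine stays in the nucleus, so the neighbours should have bright nuclei, prominent nucleoli and a high ratio. Actinomycin D at 5 μg/ml shuts down nearly all transcription, bringing nuclear staining close to background and the ratio towards 1. Partial inhibition leaves some nascent RNA, so expressing cells should fall between these levels, probably with a spread that reflects how much protein each makes.

Could transfection or GFP itself account for the drop? The neighbours were bathed in the same lipid–DNA mixture, and many will have taken it up without expressing, so that stress is largely shared. GFP at ordinary levels for a day has little effect on bulk RNA synthesis, and a GFP-only well would document that baseline. To change the ranking, these effects would have to silence nearly all the remaining transcription, which is very unlikely in healthy, well-spread cells.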